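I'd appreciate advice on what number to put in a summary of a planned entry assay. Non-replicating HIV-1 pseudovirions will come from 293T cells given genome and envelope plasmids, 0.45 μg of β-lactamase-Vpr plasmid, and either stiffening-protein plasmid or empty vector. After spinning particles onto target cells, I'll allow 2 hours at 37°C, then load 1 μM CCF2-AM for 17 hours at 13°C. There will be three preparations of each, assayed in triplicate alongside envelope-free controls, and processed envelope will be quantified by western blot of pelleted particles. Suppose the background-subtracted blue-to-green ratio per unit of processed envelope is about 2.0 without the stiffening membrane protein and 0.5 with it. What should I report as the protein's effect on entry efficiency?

Let's start with what we measure. CCF2 turns from green to blue when β-lactamase reaches the cytoplasm, so our signal reflects the enzyme delivered by fusion. The envelope-free controls account for signal that arises without envelope-driven entry. Dividing 0.5 by 2.0 gives 0.25, and we need to ask whether anything besides entry could produce that drop.

Suppose the stiffened particles simply carry less reporter. We would then see less cleavage for the same number of fusion events. To explain the whole result, though, we would need roughly a quarter as much enzyme relative to processed envelope. Both arms get the same 0.45 μg of reporter plasmid, empty vector balances the transfection, and Vpr is recruited through the p6 region of Gag, which an added membrane protein has no obvious reason to disturb. A general fall in particle yield would lower envelope and reporter together and largely cancel. Modest loading differences are plausible, but even a 20% shortfall would leave us with about a threefold effect. Probing the same pellets for β-lactamase and p24 would confirm this, although nothing here points to a fourfold imbalance.

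We should also ask whether the ratio tracks the amount of entry over a 17-hour incubation. At 13°C, further fusion is largely stopped while the delivered enzyme keeps working, so both arms have the same two-hour entry window. If substrate runs short in the brightest wells, the response could become nonlinear. That would more plausibly shift the size of the effect than create it, and a short dilution series will show whether our inputs are in range.

So we would report that the stiffening protein reduces entry efficiency about fourfold, to 25% of the empty-vector control, which is a 75% reduction. We should define efficiency as background-subtracted β-lactamase signal per unit of processed envelope and give the spread across the three preparations.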